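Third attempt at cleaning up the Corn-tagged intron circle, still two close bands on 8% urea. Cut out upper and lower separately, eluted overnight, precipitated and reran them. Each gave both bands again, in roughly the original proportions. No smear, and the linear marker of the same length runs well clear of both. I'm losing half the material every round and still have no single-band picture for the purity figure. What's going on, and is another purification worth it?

Another purification isn't worth it. Since each band regenerates both, you almost certainly have one circle in two interconverting conformations. Corn contains a G-quadruplex, which can survive urea, especially with potassium around. Corn also dimerizes, but a dimer should run much farther away. Nicking would give a band at your linear marker.

For the figure, reprecipitate a small aliquot with lithium chloride and ethanol, and wash well with 70% ethanol to remove potassium and sodium. Dissolve it in 95% formamide with 10 mM EDTA, heat at 90 °C for two minutes and load immediately on a fresh 8 M urea gel, pre-run and kept at 50 to 55 °C. Gel temperature matters because circles refold readily after loading. Alongside, run an aliquot annealed in 50 mM KCl. Collapse to one band, or a ratio that shifts with potassium, supports folding as the cause.

If the doublet persists, cast the gel with 7 M urea and 30% formamide. Failing that, open the circle with RNase H and one oligo directed outside Corn, which should convert both bands to one full-length linear product.

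Keep the picture of your rerun, since that and the linear marker already make a defensible purity figure. You can pool the two fractions and count both bands as product.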